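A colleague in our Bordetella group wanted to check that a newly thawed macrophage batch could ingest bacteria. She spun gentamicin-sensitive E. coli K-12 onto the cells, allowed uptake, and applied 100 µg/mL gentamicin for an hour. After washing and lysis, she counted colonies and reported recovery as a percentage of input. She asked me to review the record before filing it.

Spinning followed by 100 µg/mL gentamicin is standard, but it can mislead with cytotoxic B. bronchiseptica. There, forced contact injures macrophages, and a 30-minute treatment may need about 1 mg/mL to stop outside survivors from overwhelming a tiny signal.

She used susceptible E. coli K-12, however. It lacks that cytotoxicity, and an hour at her dose is well suited to killing it. Her procedure stands, with the routine cell-free killing control. She should keep the spin and concentration and file the result as 100 × recovered count / input count.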